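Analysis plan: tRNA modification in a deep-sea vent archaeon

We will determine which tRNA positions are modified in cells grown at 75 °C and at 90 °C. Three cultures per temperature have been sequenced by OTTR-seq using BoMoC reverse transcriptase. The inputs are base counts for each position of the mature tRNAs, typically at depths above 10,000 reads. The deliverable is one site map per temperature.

High-confidence calls will require misincorporation above 10% at G/C or above 5% at A/U, plus Benjamini–Hochberg adjusted p < 0.05. For k mismatches among n reads, p = BetaCDF(t; k + 1, n − k + 1), with t the reference base's 75th-percentile rate. Remaining significant sites will be mapped separately as moderate-confidence.

A shared 5% threshold would admit unmodified G/C positions, which often exceed it and, at this depth, pass even base-specific testing. Our thresholds are provisional, and we will raise any that log-scale plots place well within background.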